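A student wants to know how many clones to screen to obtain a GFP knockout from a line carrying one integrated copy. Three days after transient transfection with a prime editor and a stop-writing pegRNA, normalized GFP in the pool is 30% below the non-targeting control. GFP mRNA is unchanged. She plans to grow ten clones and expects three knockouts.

A targeted nickase can lower reporter protein without editing the gene or reducing its mRNA.

**1. Should she expect three knockouts?**

She should probably expect fewer. Her non-targeting control misses targeting background, and steady mRNA cannot exclude it. That background should matter little once the editor is gone, so it will not supply knockout clones.

**2. What should she measure?**

She should run matched non-targeting (N) and editing (P) groups beside Cas9 H840A lacking reverse transcriptase (K), given the same pegRNA and any second nicking guide. At about 72 hours, she collects protein and DNA. Using normalized signals, background is 1 − K/N. Efficiency, f, comes from deep amplicon sequencing as exact intended edits divided by all aligned reads, with indels listed separately.

**3. How many clones should she grow?**

With one copy per cell and equal clone survival, about 3/f clones yield three correctly edited knockouts on average. If f were 0.15, she would need twenty, and more for a safety margin. She should verify each candidate by sequencing.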